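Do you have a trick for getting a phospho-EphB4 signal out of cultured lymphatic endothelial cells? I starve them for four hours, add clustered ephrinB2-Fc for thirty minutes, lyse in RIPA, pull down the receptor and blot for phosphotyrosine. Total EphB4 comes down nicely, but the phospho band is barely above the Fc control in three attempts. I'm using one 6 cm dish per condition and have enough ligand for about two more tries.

My best bet is that you're losing the phosphate during lysis and pull-down, so the trick is fresh, activated vanadate in every buffer. I'd make these changes together, in order of priority:

1. Add 1 to 2 mM activated sodium orthovanadate to the ice-cold rinse, lysis buffer and washes. Lyse on ice, limit the pull-down to two hours and elute that day.
2. Stimulate for 10 to 15 minutes, since thirty may be past the peak.
3. Cluster the ligand freshly with anti-Fc at about 2:1 by mass for an hour, then use 1 to 2 micrograms per ml. Check that the antibody matches the Fc species.
4. Use a 10 cm dish at about 80% confluence, since crowding lets endogenous ephrinB2 raise your baseline. Rocking in 3 ml saves ligand.
5. Block with BSA rather than milk, and probe with 4G10 before total EphB4.

Before spending any ligand, treat one dish with 100 micromolar fresh pervanadate for ten minutes. If that gives no strong band, the fault is in the pull-down or blot. If it does, use one try on 5, 15 and 30 minutes against Fc, and save the last for repeating the best condition.

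Should the signal stay marginal, put that last try into a phospho-EphB4 sandwich ELISA, which needs less material.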